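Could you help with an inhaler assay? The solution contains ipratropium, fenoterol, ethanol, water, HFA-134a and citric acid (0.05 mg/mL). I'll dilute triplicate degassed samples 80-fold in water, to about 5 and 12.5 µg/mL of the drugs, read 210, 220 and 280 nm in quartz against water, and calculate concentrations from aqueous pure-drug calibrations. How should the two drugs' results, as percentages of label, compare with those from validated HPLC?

I'm measuring everything that absorbs at these wavelengths, so I first ask what a drug-free inhaler solution would show. Citric acid falls to about 0.6 µg/mL, or 3 µM. With a molar absorptivity of roughly 200 at 210 nm, it gives under 0.001 absorbance, against roughly 0.1 from ipratropium. It would need to be several times stronger to matter. Ethanol, at around 1% or less, barely absorbs there, and HFA-134a is transparent and largely gone. A placebo should look almost like water.

Could the excipients change the drugs' response instead? Ipratropium is permanently charged, and fenoterol's spectrum shifts when its phenols ionise in alkali. A trace of acid keeps it in the same form as in the aqueous standards, and so little ethanol hardly changes the solvent.

The larger competing signal is fenoterol itself, which dominates at 210 and 220 nm. Without ipratropium, I would still see strong absorbance there, so I need both drugs' calibrations to solve for the overlap. The 280 nm reading fixes fenoterol, and 210 nm gives ipratropium its better share of the signal. Subtraction magnifies small reading errors, particularly at 220 nm, but that is not an excipient bias.

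With the overlap accounted for and the same sample basis used for both methods, I expect both percentages of label to agree with HPLC: fenoterol within roughly 2%, and ipratropium within several percent, with more scatter. The aqueous calibrations and water blank are adequate.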